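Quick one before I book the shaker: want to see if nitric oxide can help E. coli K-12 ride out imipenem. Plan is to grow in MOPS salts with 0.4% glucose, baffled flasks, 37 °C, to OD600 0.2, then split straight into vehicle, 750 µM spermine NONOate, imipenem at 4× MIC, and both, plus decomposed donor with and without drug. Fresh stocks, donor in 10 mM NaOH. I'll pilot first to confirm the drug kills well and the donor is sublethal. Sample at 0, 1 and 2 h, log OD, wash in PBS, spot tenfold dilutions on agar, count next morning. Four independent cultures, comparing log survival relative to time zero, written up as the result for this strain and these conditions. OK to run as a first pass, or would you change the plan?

My first question is whether the nitric oxide lasts as long as the killing. Spermine NONOate has a half-life of roughly 40 minutes at 37 °C near neutral pH and yields up to two NO molecules. At 750 µM, that means roughly 25 µM per minute initially and 3 µM per minute at two hours. Shaking, oxidation and the cells' Hmp enzyme will remove NO quickly, so inhibition may ease late, but delivery continues throughout. The one-hour sample and OD readings should help reveal protection that fades.

Imipenem is also unstable in solution, but the stocks are fresh, exposure is short, and the pilot will show whether it kills at this density, roughly a hundred million cells per ml. Alkali looks harmless too, since even a 2% addition of donor stock gives 0.2 mM NaOH against the usual 40 mM MOPS. Glucose at 0.4% supports growth well beyond the two or so doublings available. Spermine could affect porins and drug entry, and nitrite will accumulate, but decomposed donor with and without drug reasonably covers these products.

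NO will probably stall growth in this medium by inhibiting respiration and amino acid synthesis, and stalled cells are killed poorly by imipenem. That would be a way of helping them ride out the drug, so it doesn't undermine your question, which claims no particular mechanism. Comparing with time zero also avoids mistaking growth in the vehicle flask for killing elsewhere. Could the drug keep acting on the plates? A wash leaving roughly 5% of the liquid already brings 4× MIC down to about 0.2× MIC, before dilution and diffusion into agar. Some damaged cells may burst in PBS, but recovery of colonies after identical washing is a fair definition of survival here.

I am fairly confident that the risk of a misleading result is low for this strain, these conditions and this two-hour window. I would book the shaker and go ahead as planned, starting with your pilot.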